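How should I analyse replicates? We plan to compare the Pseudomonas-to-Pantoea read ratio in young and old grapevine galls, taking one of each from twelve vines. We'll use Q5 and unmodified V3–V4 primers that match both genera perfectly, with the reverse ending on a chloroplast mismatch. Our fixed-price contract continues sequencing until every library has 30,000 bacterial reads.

Variation among vines would be the obvious concern, but each vine supplies both ages. Your chemistry does combine a purposely mispaired end with an enzyme that repairs such ends, which can readmit an excluded template. Q5 may thus restore chloroplast reads, though labs' results differ, and your ordinary taxonomy table will let you check.

That does harm when host reads eat into a fixed total, which is why people use a terminal phosphorothioate bond or Taq. Your bacterial depth is guaranteed, however, and neither genus presents a mismatch to edit. Extra chloroplast enters neither side of your ratio.

Keep the protocol. Discard organelle reads as usual, calculate the log ratio for each gall, and run a paired comparison with the twelve vines as your replicates.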